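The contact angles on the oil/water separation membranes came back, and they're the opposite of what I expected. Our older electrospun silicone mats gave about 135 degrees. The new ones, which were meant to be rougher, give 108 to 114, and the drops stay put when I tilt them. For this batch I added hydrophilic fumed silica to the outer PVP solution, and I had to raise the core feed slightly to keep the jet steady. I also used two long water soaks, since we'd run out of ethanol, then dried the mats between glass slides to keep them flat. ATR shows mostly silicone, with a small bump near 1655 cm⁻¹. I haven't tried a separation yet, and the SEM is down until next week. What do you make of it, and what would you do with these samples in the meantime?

My best bet is lost texture, since smooth silicone gives about 110 degrees and pins drops. Oxide in the sheath can leave silicone fibers merged after washing, possibly by hindering cure or mixing the layers, though I can't be sure silica does this. The slides may also have flattened them, or the higher core feed let silicone escape and fuse fibers. Look for glossy, merged areas under an optical microscope, beside an old mat.

You may also have leftover PVP and hydrophilic silica on the fibers. The 1655 cm⁻¹ bump fits the PVP carbonyl, although adsorbed water also contributes there, and silica hides under the silicone bands. Hydrophilic patches both lower the angle and pin drops. PVP binds strongly to silica, so water soaks could easily leave some behind.

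Meanwhile, give a few offcuts three 30 minute washes in ethanol or isopropanol, and dry them uncovered on mesh at 60 °C alongside an unwashed control. Repeat the ATR, angle and tilt measurements, including the old mat, which may pin too. A smaller bump and higher angle point to PVP. If the bump goes but the angle stays low on open fibers, suspect embedded silica, which HMDS vapor can make hydrophobic. Fused fibers need respinning.

Try a separation too, since these may still work if oil passes through. Prewet one with oil, add oil and dyed water, and record the flux and the water height at breakthrough.

Next batch, leave the silica out of the sheath, restore the old feed ratio and ethanol wash, dry on a frame, and add roughness afterward by dipping in hydrophobic silica with a little silicone binder.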